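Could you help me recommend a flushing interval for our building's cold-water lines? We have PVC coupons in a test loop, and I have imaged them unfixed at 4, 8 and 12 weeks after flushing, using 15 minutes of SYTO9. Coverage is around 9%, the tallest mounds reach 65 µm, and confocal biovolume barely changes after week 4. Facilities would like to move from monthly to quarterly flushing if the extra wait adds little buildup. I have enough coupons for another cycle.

Hold off on changing the schedule until you have compared those images with cell counts and ATP. Mounds of that size can fluoresce only on the outside, probably because dye enters poorly. A severalfold buildup could therefore hide behind your steady biovolume, even at 9% coverage.

Today, reopen the stacks and cut XZ and YZ views through the biggest mounds. Bright caps over dark centers mean you should treat your volumes as lower bounds, although images alone cannot distinguish unstained cells from cavities or lost light.

During the next cycle, halve each coupon and image one half. Sonicate the other for about three minutes in filtered, dechlorinated water, then scrape, rinse, and combine the liquids. Run flow cytometry with SYBR Green I for total cells, adding propidium iodide for intact cells. Subtract ATP in a 0.1 µm filtrate from total ATP to get the intracellular portion. Multiply each concentration by the combined volume and divide by the area sampled.

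If counts and ATP climb while hollow mounds give flat biovolume, choose the interval from counts and ATP. If all three stay level, the buildup data support quarterly flushing.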